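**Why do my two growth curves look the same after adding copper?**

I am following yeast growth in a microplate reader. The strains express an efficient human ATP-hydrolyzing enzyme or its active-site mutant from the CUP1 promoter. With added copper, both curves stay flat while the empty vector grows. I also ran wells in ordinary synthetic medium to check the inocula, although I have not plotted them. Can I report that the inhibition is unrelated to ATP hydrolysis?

You cannot say that yet. CUP1 is partly active in ordinary medium, so your inoculum checks are really a low-expression test. Compare their doubling times, using independent transformants started at equal densities. If the wild type is slow while the mutant tracks the vector, hydrolysis probably matters. Adding copper could hide this by producing enough weakly active mutant to flatten its curve too.

If both grow normally, try smaller copper additions. If neither grows, reduce copy number. Curves alone cannot distinguish leftover activity from protein burden, so confirm mutant expression and measure its hydrolysis directly.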